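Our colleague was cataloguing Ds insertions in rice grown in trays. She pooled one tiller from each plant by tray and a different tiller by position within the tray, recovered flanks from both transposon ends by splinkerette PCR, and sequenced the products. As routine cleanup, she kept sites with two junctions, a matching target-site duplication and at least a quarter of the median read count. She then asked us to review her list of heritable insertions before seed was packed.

The retained sites may be sound, but the cleanup probably removed real insertions. Splinkerette PCR amplifies each junction as a separate product with its own length and composition. Modest efficiency differences multiply every cycle, so one end can dominate while its partner vanishes. The median across insertions says little about what any particular heterozygote should yield.

What should repeat is the same insertion's recovery in its two pools. We recommended returning to the unfiltered reads, converting both ends to one coordinate using the eight-base Ds duplication, and summing them. She should multiply counts by the mean pool total divided by the relevant pool's total, then set a low floor from background in unrelated pools. A site exceeding it in exactly one tray pool and one position pool qualifies. A second junction is optional support, and the counts need not match closely.

The size of the end bias is unknown for her protocol, so she should measure it among these calls. Tillers can also share a somatic sector, so progeny tests should include weak and one-ended sites.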